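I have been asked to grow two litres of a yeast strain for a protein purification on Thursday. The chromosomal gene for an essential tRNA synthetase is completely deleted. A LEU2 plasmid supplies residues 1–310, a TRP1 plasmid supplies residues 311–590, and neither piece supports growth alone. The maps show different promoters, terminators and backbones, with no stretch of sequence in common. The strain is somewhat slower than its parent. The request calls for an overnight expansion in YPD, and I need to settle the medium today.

One fragment ends at residue 310 and the next begins at 311, and the plasmids share no other sequence either. That settles most of my planning.

Rich medium causes trouble when two halves of an essential gene overlap. Recombination through the shared segment can rebuild the whole gene, after which the second plasmid is dispensable. If the split slows growth, those cells can spread even overnight and make the preparation look too much like wild type. With such constructs, I would select for both markers from plate to harvest and blot every batch for full-length protein.

Here there is no shared segment through which to rebuild the gene. Slow growth would favour a revertant, but it does not provide a route to making one. A cell that drops either plasmid loses an essential function and stops dividing, so viability really does maintain both.

I will use YPD as requested. I will pick a colony from the stock plate, grow a starter, set the inoculum from the measured doubling time, and harvest in logarithmic phase on Thursday.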